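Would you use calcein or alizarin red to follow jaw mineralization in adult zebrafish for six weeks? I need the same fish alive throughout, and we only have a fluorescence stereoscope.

I would use alizarin red S. It is well tolerated for repeated live staining, and tissue autofluorescence is lower in the red channel. You will need a rhodamine or similar filter set.

Immerse fish for 15 minutes in 0.01% dye in system water buffered to about pH 7.4, then rinse three times for five minutes. Image under tricaine every two weeks, restaining each time and keeping position, zoom and exposure fixed. House fish so that you can identify individuals.

Measure labeled area or bone dimensions, since dye accumulates and brightness does not measure mineral density.

Calcein is the better choice if you only have a GFP filter or your fish carry a red reporter. If new growth is the main question, use alizarin initially and calcein at week six to distinguish newly added bone. Calcein also stains the periodically shed caps of breeding tubercles in the jaw skin, so locate these spikes in reflected light, exclude them throughout and check whether alizarin marks them too.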